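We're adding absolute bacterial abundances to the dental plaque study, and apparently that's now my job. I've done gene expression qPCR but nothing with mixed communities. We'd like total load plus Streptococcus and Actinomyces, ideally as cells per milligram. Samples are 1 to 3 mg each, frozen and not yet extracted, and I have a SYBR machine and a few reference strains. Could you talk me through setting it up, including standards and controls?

I'd run three SYBR assays against genomic DNA standard curves, reporting copies per milligram with estimated cells alongside. The main change from expression work is that no reference gene corrects for losses, so weighing and extraction determine your accuracy.

1. Choose published primers validated on oral samples, using universal 16S for total load and genus-specific assays for the others (tuf is a common Streptococcus target). Check coverage against the Human Oral Microbiome Database, and test each pair on target and non-target strains.
2. Weigh samples quickly on a balance reading to 0.01 mg, since they dry fast. If the tubes weren't preweighed, transfer the plaque while frozen into tared bead tubes. If it's already in buffer, normalise to total protein instead.
3. Extract each whole sample with lysozyme and mutanolysin for 30 to 60 minutes at 37 °C, then proteinase K for 30 minutes at 55 °C, then bead beating, because both genera resist lysis. Beads alone can under-recover streptococci even when total yield looks good. Elute in a fixed 100 µL.
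4. Quantify reference DNA by fluorometry. Genome copies equal nanograms times 9.1 × 10¹¹, divided by genome length in base pairs. Multiply by target copies per genome, then prepare tenfold dilutions from 10⁷ to 10 copies per reaction. Synthetic fragments work if you lack a suitable strain.
5. Run triplicate 20 µL reactions with 300 nM primers and 2 µL of extract diluted 1:100, for 40 cycles plus a melt curve. Aim for 90 to 110% efficiency and R² above 0.99. Broad melt peaks are normal with universal primers.
6. Include standards, no-template controls, extraction blanks and a pooled plaque calibrator on every plate. Late universal signal in blanks is expected, but samples should appear at least five cycles earlier. Check inhibition with a further tenfold dilution, which should add about 3.3 cycles, and recovery by extracting a counted mix of whole cells containing both genera and a Gram-negative.
7. Multiply copies per reaction by the dilution factor and by elution volume over template volume, then divide by milligrams. For cells, divide by copies per genome, using rrnDB for 16S (typically four to seven in Streptococcus and about three in Actinomyces).

Rehearse on spare plaque first. The gain from enzymes varies between labs and sample types, so try portions with and without them. Also compare gentle and hard beating on your counted mix and keep the setting closest to the known numbers, since harder isn't always more accurate. Expect roughly 10⁸ cells per wet milligram of plaque, dead cells included.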